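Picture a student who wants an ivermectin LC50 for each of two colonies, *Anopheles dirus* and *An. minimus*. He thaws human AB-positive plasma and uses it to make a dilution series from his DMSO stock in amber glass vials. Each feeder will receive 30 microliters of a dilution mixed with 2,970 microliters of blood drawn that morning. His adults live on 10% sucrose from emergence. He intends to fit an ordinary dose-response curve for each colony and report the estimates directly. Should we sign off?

We should, and it is worth seeing why. Plasma causes trouble when it replaces blood as the meal. Then the same ivermectin concentration kills too few *An. dirus* and too many *An. minimus*, while untreated mosquitoes look perfectly well. That reversal remains unexplained, so you cannot infer one species' error from another's.

Now look at his volumes. Ninety-nine parts in a hundred are fresh whole blood. The plasma merely carries the drug, and using it in glass avoids the heavy losses possible with saline in plastic. His meal needs no alteration.

Nor does his diet. We would intervene if he gave multivitamins right up to fasting, which can inflate the *An. dirus* estimate. Stopping them 48 hours after emergence avoids most of that and may spare some controls, although the evidence for that benefit is weak. Plain sucrose is a sound reference diet.

So he proceeds in the ordinary way. First, he runs a pilot to find concentrations covering low to nearly complete mortality in each colony. Second, he takes females five to seven days old and allows them only water for 16 to 20 hours before the feed. Third, he mixes the meals as planned, including a control with the same plasma and solvent but no drug. Fourth, he keeps the engorged females on 10% sucrose, changes the cotton daily and counts deaths for ten days.

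Finally, for each species, he fits mortality = b + (1 − b) × C^h / (LC50^h + C^h). Here C is the concentration in the feeder, one hundredth of that in the vial, h is the slope, and b is the estimated background mortality. He reports both LC50s with their confidence intervals, just as they come from the fit, as whole-blood values for those two colonies.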